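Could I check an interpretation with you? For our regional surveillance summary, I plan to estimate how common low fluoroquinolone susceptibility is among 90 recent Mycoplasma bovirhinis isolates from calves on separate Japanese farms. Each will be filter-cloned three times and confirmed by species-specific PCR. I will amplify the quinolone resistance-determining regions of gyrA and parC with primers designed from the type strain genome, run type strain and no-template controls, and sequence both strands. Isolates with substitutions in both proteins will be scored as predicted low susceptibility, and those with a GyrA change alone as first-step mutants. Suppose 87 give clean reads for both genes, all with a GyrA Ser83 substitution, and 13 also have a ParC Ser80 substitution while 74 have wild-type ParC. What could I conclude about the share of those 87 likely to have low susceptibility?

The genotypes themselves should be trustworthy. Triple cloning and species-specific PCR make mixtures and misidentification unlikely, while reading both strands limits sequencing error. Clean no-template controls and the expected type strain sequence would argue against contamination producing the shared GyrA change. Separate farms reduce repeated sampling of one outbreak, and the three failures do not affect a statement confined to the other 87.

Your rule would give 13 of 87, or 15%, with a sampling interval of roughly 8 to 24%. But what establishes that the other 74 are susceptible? Their reads speak only for the gene your primers amplify, and here limited experimental evidence suggests something that reasoning from the design cannot. Japanese field strains commonly carry an additional, divergent homolog, parC′, which primers based on the type strain do not pick up. Among strains with a Ser80 substitution, something like half may have it only there. Their ordinary parC still amplifies and looks wild type, so none of your controls would warn you. The homolog's role has not been tested functionally, but its substitution is associated with raised minimum inhibitory concentrations (MICs) when GyrA Ser83 is also changed.

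I would conclude only that at least about 15% are likely to have low susceptibility, and that the real share could be double that or higher. The 74 remain incompletely typed.

Retrieve parC′ from field isolate genomes, give it its own primers, and sequence its resistance-determining region across the collection. Then recalculate the share, accepting a Ser80 change in either homolog alongside the GyrA change. Measuring MICs for some reclassified isolates and some that stay wild type will show whether the revised figure is fit for your surveillance summary.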